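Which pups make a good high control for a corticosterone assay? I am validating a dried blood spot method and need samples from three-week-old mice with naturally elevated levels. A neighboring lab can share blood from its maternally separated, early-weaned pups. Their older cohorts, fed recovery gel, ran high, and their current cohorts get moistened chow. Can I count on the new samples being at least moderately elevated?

No, they may be indistinguishable from controls. Low-protein, vitamin-free gel tends to lower weight and raise corticosterone, possibly through malnutrition, whereas moistened chow leaves both near normal. You cannot assume that some fraction of the old rise survives the change in food.

The evidence covers only one strain, so first measure several current litters and normally reared controls with an established assay. If they overlap, ask for archived samples from gel-fed pups, confirm their concentrations, and label them as combined separation and nutritional stress. Normal readings from chow-fed pups would not show that your assay failed.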